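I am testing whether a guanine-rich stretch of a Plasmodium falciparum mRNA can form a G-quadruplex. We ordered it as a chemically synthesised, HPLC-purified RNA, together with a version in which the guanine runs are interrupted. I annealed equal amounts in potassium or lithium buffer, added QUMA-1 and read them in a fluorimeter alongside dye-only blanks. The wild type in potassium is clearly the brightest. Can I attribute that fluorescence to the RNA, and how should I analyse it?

Yes, you can. Attributing QUMA-1 fluorescence to RNA becomes a problem inside fixed P. falciparum, where nuclear DNA appears to supply much of the light. Your cuvettes contain synthetic RNA, so there is no parasite DNA to compete and no need for nuclease digestion.

Subtract the matching blank from each reading, then compare the wild type with the interrupted version in both salts. Enhancement that depends on potassium and on intact guanine runs supports quadruplex formation. Report that this RNA can fold in vitro, leaving open whether it does so in living parasites.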